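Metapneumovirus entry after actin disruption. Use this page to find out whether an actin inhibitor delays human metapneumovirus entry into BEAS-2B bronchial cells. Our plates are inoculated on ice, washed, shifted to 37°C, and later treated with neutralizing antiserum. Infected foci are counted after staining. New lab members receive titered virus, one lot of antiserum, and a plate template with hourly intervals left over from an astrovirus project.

Choose the interval from a curve made with this virus, these cells and this antiserum. Metapneumovirus can pass half-escape within about ten minutes, so hourly samples could miss a delay entirely. Astrovirus can need a couple of hours with serum, well beyond its genome release half-time. Neither another virus nor an uncoating time is a safe guide.

1. Keep the serum lot, dilution, contact time and temperature constant, because changing any of them requires a new curve.
2. Treat vehicle wells with serum at 0, 5, 10, 20, 60 and 120 minutes to cover fast and slow escape. Continue if counts are still increasing.
3. Confirm that time zero is almost blank. Otherwise, neutralization may be inadequate or the plates may have warmed early.
4. Calculate foci with serum divided by foci without serum to obtain the escaped fraction.
5. Interpolate where it reaches 0.5. If five minutes is already beyond that, repeat with shorter intervals, because the rise has been missed.
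6. Compare inhibitor and vehicle at that time, each against its own serum-free wells to allow for effects on overall infection. A smaller fraction indicates slower entry.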